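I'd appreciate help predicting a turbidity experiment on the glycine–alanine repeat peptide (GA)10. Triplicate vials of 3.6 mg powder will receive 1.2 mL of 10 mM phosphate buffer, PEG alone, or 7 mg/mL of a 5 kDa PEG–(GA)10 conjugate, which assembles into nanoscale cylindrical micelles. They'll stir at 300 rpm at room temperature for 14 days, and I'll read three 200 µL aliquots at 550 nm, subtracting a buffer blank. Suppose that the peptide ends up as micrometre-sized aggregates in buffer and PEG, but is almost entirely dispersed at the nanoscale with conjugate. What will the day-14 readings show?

The buffer and PEG vials should give high, broadly similar optical densities, while the conjugate vials should read much lower, only a little above the blank. By eye, expect two cloudy suspensions and one clear or faintly opalescent liquid.

Neither the peptide nor PEG absorbs appreciably at 550 nm, so the readings come from scattering. Micrometre-sized particles scatter strongly, and 3 mg/mL of them should give an optical density of roughly several tenths to above one, depending on particle size and path length. The same mass divided into structures far smaller than the wavelength scatters much less.

The buffer blank won't remove scattering from the conjugate's own micelles, so it is fair to ask whether they could fill the gap. To do that at 7 mg/mL, they would have to form large bundles or clumps themselves. Nanoscale cylinders are thin, and their hydrated PEG shells help keep them apart, so I would roughly expect a few hundredths of an optical density unit, perhaps around 0.1 if they are long. That contribution raises the lowest reading and slightly understates how well the peptide has dispersed, but it is too small to erase the contrast.

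Draw the aliquots while the vials are well mixed, since the large aggregates settle, and average the three readings for each vial. The cloudy samples will probably vary more between replicates, but the conjugate samples should sit clearly below both controls.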